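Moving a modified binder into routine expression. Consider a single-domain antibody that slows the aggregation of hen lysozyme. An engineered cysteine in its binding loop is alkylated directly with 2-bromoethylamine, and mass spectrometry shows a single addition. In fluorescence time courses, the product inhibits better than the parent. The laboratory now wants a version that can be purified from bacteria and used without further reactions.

Most workers would first encode lysine at that position, and here they would be right. Special doubt about such a swap arises when a side chain is installed by adding a thiol to dehydroalanine, since that route yields D and L forms and translation supplies only L. This antibody was alkylated on sulfur, leaving its alpha carbon untouched. The improved protein therefore already carries an L residue closely resembling lysine. Make the mutant, purify it, and confirm its potency beside the alkylated protein as for any new construct.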